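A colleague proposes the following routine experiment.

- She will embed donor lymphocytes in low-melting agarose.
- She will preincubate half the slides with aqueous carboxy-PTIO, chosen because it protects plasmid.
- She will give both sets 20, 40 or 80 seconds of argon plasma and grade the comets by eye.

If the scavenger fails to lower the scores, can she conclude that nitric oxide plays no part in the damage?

She cannot, because a reagent that protects plasmid can itself damage cells. Embedded human lymphocytes given carboxy-PTIO from a 1 mM distilled-water stock for 30 minutes at 37 °C score about 60% with or without plasma. Findings differ between labs, and some other cells and assays show no added damage or a reduction, so she must check hers. She should add unexposed, scavenger-only slides with identical cells, dose, embedding and incubation. If those are clean, her comparison stands. If they are high or missing, she should report nitric oxide's role in cells as undetermined.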